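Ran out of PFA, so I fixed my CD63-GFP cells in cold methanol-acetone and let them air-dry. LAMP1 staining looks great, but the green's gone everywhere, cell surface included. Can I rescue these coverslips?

Very likely, yes, by staining with an anti-GFP antibody. Methanol-acetone and drying denature GFP and kill its fluorescence, but the protein usually stays in place. Losing the surface signal too points to the fixation, since acid quenching would only affect internal compartments.

1. If the coverslips are mounted, remove any sealant and soak them in PBS until they slide off freely. Hardset mountant may need a few hours at 37 °C or an overnight soak.
2. Wash three times in PBS and block for 30 minutes in 3% BSA. They are already permeabilized.
3. Add a polyclonal anti-GFP at about 1:500 for an hour at room temperature or overnight at 4 °C. Choose a different host from your LAMP1 antibody, such as chicken. Avoid GFP nanobodies, which generally need the folded protein.
4. Wash three times, then add a cross-adsorbed Alexa Fluor 488 secondary at 1:500 for 45 minutes in the dark.
5. Wash and remount without letting them dry. LAMP1 should survive, but you can restain it if it fades.

Try one coverslip first, ideally alongside untransfected cells fixed the same way. Expect puncta that overlap substantially with LAMP1, plus some surface staining.

If it stays blank, look at the live culture to confirm that the cells still express the construct. If they are green, try an anti-CD63 antibody that works after methanol, bearing in mind that it also detects endogenous CD63. The common antibodies against human CD63 and LAMP1 are both mouse IgG1, so you may need a direct conjugate, applied after blocking with mouse serum.

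For the next batch, use 4% PFA for 15 minutes, then 0.1% saponin in the block and antibody solutions, as Triton can extract these membrane proteins. If you are still out of PFA, 10% neutral buffered formalin from a histology lab is about 4% formaldehyde and usually preserves GFP well.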